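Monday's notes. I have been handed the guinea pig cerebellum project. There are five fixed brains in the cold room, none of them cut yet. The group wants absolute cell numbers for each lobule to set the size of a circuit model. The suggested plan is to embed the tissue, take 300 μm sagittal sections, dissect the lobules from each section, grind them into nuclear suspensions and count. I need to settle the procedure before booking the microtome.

The model needs absolute numbers, so I have to know what fraction of the nuclei will reach the counting chamber. Every lobule will arrive as many little pieces, each cut, trimmed and transferred. Mouse cortex handled this way can come out a quarter or more short without washes or visible loss. Estimating blade damage would account for only a few percent, and consistent aliquots would only tell me that I sampled consistently. I need a reference that bypasses all that handling, and I must set it aside before cutting anything.

Could I just use the mouse cortex factor of about 1.4? No. It has little evidence behind it, and my structure, brain size and section thickness all differ.

First, I will split each cerebellum carefully at the midline and count one half unsectioned.

Second, I will section the other half and pool the pieces by lobule. Peduncles, deep nuclei and white matter must be treated identically on both sides. Anything included in the whole half needs a place in the regional pools, or I will mistake its absence for loss.

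Third, I will homogenize each pool in a recorded volume with DAPI, using 500 μl for small ones, and sample directly from the homogenizer. Concentration times volume gives the raw count.

Fourth, I will work out F = unsectioned total / sum of pools for each animal.

Fifth, I will multiply that animal's lobule counts by its F, and only then average. The modelers will get raw counts and factors as well.

For checks, I will look for similar factors among animals and seek independent totals with the same anatomical definition. I cannot take comfort from corrected sums matching my references, because the arithmetic forces that.

My report must say that I assume symmetric halves and equal proportional loss across lobules and cell types. Each lobule's percentage will stay the same, so if one crumbles more than the others, it will still be undercounted.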